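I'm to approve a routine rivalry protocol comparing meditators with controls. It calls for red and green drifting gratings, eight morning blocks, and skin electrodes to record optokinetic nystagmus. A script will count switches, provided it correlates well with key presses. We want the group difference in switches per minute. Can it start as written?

We'd be subtracting automated tallies known only to rise and fall with a reference. Spurious events can pad everyone's tally equally, while misses take most from whoever has most. Our slower group would then creep towards the faster, and we'd understate the gap.

That is the probable reason a nystagmus detector can read high for slow switchers and low for fast ones despite correlating near 0.9. The evidence is thin, so for our electrodes I can only suspect it.

Before starting, I'll add reported rivalry and physical-reversal replay for slow and fast switchers in both groups. Regressing detected on reference rate gives the fraction caught (slope) and false detections per minute (intercept). I won't blame smoothing unless misses favour closely spaced switches. If the groups' errors match, I'll divide the gap by the slope. If not, I'll subtract each group's intercept and divide by its own slope, reporting raw values too.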